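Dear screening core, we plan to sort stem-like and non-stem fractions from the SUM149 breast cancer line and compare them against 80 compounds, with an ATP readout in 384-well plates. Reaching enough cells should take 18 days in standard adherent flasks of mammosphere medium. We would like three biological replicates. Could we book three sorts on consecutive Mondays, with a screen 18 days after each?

Thanks for the outline. Those dates assume that each population will still be itself after many divisions, in a medium best known for selecting one of them. Selection can work through the death of unwanted cells without stabilising the survivors. Any change that the medium permits is also likely to recur in every replicate, so agreement among them won't expose it.

If your stem-like fraction regenerates non-stem cells, a selective compound could look unremarkable three times over. If the other fraction fails, half of each booking goes unused.

Both can happen in ras-transformed mammary epithelial cells. Grown attached in mammosphere medium, their CD44-high/CD24-low fraction can produce CD44-low/CD24-high cells within a fortnight, while the sorted non-stem cells die. Supplemented serum medium can keep both true to type for roughly a month. Nobody knows why, and findings vary between labs, so for SUM149 this is only a suspicion.

Please book one pilot sort first. Grow each fraction attached for 14 days in your medium and, alongside, in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Compare viability, sorting markers and morphology. Once a medium maintains both, we will schedule your three replicates in it, with flow checks weekly and on each screening day.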